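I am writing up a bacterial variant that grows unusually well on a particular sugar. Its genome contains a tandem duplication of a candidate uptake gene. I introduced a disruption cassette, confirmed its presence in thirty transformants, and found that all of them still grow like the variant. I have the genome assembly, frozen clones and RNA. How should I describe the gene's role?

Calling the copies redundant or irrelevant now could dismiss the very copy that causes the growth. Identical copies can yield knockouts at very different rates, so all thirty clones may leave the same one intact.

First, map each insertion. Combine a primer past the insertion site with a primer outside the duplication for copy one, or across the junction for copy two. Confirm that the duplication persists, and include about a dozen independently derived clones. If both mutants turn up, compare their growth.

If only one does, more picking may never supply the other. Try a homology arm unique to the missing position, and map again, since this remedy is unproven. Also check whether transcript greatly exceeds twice the single-copy level and whether an active gene reads across the junction. Compare reporters containing no promoter, the native promoter, and the junction plus that promoter, watching for growth defects.

Write that the copy you disrupted is dispensable in your assay. Expression evidence can implicate the other, but showing that it is required takes its own knockout.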